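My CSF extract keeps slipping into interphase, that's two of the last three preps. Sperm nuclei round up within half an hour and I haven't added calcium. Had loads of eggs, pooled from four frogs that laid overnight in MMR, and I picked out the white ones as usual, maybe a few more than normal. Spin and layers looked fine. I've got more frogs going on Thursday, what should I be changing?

My best bet is activated eggs from one poor frog, since a few can tip a pooled extract and extra white ones suggest a deteriorating batch. On Thursday:

1. Keep each frog's eggs separate, laying at 16°C, and favour freshly laid or squeezed ones. Reject stringy clutches or those with over about 5% white eggs, because picking misses newly activated ones.
2. Dejelly promptly, pour gently and use wide-bore pipettes, as rough handling activates eggs. Remove any with contracted pigment caps.
3. Remake the CSF-XB with 5 mM EGTA, pH 7.7, and wash thoroughly to clear the MMR's calcium.

Test each extract with sperm nuclei for 30 to 60 minutes before pooling. One failing points to the frog, while all failing suggests buffer or handling. If that happens, try borrowed buffers and well-rested females.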